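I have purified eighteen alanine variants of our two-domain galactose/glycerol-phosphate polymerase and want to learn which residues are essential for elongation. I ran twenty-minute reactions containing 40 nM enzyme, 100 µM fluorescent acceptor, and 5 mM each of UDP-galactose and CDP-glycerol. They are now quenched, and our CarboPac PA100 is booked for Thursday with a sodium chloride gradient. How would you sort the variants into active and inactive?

The customary way is to count peaks eluting after the acceptor, but that can make a slow variant look dead and its residue look essential. Galactose reduces retention while glycerol-phosphate increases it, so an acceptor can gain at least five repeats and hardly move.

I would make the calls by 25% PAGE. Verify that your gel distinguishes known short products from the acceptor, as single-repeat resolution is not assured. Then load each reaction in an equal volume of 2 M sucrose. Put untouched acceptor on every gel, and include wild-type, enzyme-free, acceptor-free and single-donor reactions. Scan for fluorescence before developing with Alcian blue and silver. A variant is active if it produces a ladder or smear that requires acceptor and differs from both the starting band and the single-transfer products.

Use Thursday for doubtful variants. Give each only the donor that your acceptor's end needs, and expect an earlier peak for galactose or a later one for glycerol-phosphate. That establishes one transfer only. To test polymerization, incubate overnight with both donors in hundredfold excess and look for late polymer.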